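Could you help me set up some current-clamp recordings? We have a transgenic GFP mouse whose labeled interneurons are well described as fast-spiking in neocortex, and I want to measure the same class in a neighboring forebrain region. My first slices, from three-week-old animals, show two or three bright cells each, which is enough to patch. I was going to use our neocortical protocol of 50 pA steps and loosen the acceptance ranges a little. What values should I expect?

Leave the expected values open, because so few labeled cells could be a different cell type. A transgene marks a subset of interneurons, and that subset can change between regions. G42, for instance, labels fast-spiking cells in neocortex but adapting cells in piriform cortex, with roughly 450 MΩ resistance, 1 ms spikes and a 70 Hz maximum rate. Slightly loosened ranges would reject those healthy cells.

First compare your labeling density and layers with a broad Cre reporter or antibody staining. When patching, measure resistance and set each increment to the desired voltage change divided by that resistance. At 450 MΩ, 10 pA already gives 4.5 mV.

Record labeled neocortical cells in the same slices to check your technique, and local Cre-labeled cells to define the class. Convert resistance, time constant, rheobase, half-width, maximum rate, adaptation, sag and interspike interval variability to z-scores, then apply Ward's clustering. If your GFP cells group separately, do not let them represent the class. Confirm the marker by staining. Some sparse lines keep their usual physiology, so let these checks decide.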